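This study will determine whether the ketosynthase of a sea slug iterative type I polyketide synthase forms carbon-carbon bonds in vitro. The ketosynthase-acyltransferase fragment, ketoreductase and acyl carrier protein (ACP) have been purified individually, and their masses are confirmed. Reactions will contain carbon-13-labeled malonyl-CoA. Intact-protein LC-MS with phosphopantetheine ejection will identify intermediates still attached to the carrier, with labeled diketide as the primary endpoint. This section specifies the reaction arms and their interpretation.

The first run will include *E. coli* holo-ACP alongside the native carrier at equal holo concentration. Excised carriers can become malonylated without supporting condensation, even after optimization, whereas a free-standing type II carrier may work. This rescue has little precedent, so both arms will be judged by diketide formation against inactive-ketosynthase controls. Carrier loading and ketosynthase priming will be verified separately.

Diketide in either arm will establish ketosynthase competence. Its absence from both will be scored as inconclusive, place the ketosynthase fragment under suspicion, and trigger testing of the undivided synthase.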